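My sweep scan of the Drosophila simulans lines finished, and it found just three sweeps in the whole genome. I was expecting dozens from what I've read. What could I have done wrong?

Possibly nothing. Papers reporting dozens of sweeps often count the top 1% of windows, which guarantees candidates, whereas a simulation-based threshold can leave very few. Check first that you're comparing similar methods and cutoffs.

If you are, my first suspect is scale. Linkage disequilibrium decays within a few hundred bases in simulans, and many sweep footprints span only a few kilobases, so large windows or a coarse grid miss them. Try test positions every 1 kb or less, or windows of 5 to 10 kb. Next is the statistic. SweepFinder2 and SweeD mainly detect recent, completed hard sweeps, so add H12 for soft sweeps and iHS or nSL for partial ones. Third, a null model with too severe a bottleneck inflates the threshold, so check that your neutral simulations reproduce the observed diversity and frequency spectrum. Finally, look at the input. A minor allele frequency filter removes the rare variants that signal sweeps, and should be dropped for spectrum-based scans.

The quickest diagnostic is to plot raw scores, diversity and callable sites along 2R, including Cyp6g1, which has swept in some non-African simulans populations. Clear peaks below the cutoff implicate the threshold, diversity troughs without peaks suggest the settings, and gaps point to filtering.

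If that's inconclusive, run simulated sweeps through your pipeline and report its power alongside your three calls. If you used a classifier trained only on completed sweeps, it may label partial ones as linked, leaving them out of your count. Not every model does, so check with simulated partial sweeps before retraining with classes for them.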